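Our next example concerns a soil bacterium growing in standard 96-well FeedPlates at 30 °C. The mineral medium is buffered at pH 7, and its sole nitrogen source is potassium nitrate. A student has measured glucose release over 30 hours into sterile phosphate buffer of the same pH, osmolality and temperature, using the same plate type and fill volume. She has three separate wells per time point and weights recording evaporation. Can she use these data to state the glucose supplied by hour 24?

Yes, she can. A matched buffer misleads when standard silicone plates are calibrated without ammonium and then used with it. Ammonium at about 20 mM or more roughly halves the measurable delivery, so the buffer value ends up about twice too high. But her nitrogen comes entirely from potassium nitrate, which causes no such reduction. Neither liquid is made with ammonium, and she has already matched pH, osmolality and temperature.

So we do the ordinary calculation. Use the weights to find the liquid remaining at each sampling time, and multiply that volume by the glucose concentration. Plot these masses against time and fit the straight portion with m = v × t + m0. The slope, v, is her feed rate. The intercept, m0, represents the early burst of glucose, so do not force the line through zero. Set t to 24 hours and she has her answer, with about 10% variation expected between wells.

As in any fed-batch run, she then confirms that the cultures are glucose limited, looking for almost no residual glucose and a low oxygen transfer plateau once the batch phase ends.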